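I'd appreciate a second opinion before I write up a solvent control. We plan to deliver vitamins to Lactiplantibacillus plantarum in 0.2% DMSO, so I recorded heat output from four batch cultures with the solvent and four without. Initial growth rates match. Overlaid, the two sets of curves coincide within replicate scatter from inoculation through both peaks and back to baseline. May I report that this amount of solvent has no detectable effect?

Yes. Matching initial rates can deceive when an additive acts on a later phase, or shifts maximal rate and nutrient affinity in opposing directions. Either would change the shape of the curve further along. Yours coincide to the very end, so fitting individual phases would add nothing.

Keep your standard analysis. Take each culture's slope of log heat flow against time during exponential growth, and give the treated-to-control ratio with its confidence interval. Include the full overlay, and state that 0.2% DMSO had no detectable effect under these conditions.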